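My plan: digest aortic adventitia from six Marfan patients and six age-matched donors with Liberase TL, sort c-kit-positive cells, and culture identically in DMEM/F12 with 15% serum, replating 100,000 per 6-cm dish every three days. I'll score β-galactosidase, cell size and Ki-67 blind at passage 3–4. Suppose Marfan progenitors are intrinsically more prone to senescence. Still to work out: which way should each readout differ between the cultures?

Expansion could itself produce senescence, since plastic, serum, room-air oxygen and repeated detachment all stress primary cells. However, three or four passages at three-day intervals amount to roughly five to ten doublings after establishment, usually well short of exhausting adult stromal cultures. Both groups receive the same treatment, so a stronger Marfan response would reflect the susceptibility being supposed. Faster-growing controls also accumulate more doublings by a given passage, which would tend to narrow the difference.

The isolation could affect which cells are compared. Liberase TL may trim surface proteins, and c-kit sorting also captures adventitial mast cells. Its thermolysin content is low, though, and any receptor loss should mainly reduce yield in both groups. Mast cells adhere poorly and do not expand without stem cell factor, so few should remain after several passages.

The culture conditions could also affect the stains directly, because confluence raises β-galactosidase and both crowding and serum withdrawal lower Ki-67. Here, 100,000 cells on about 21 cm² gives roughly 5,000 cells per cm², which should remain subconfluent over three days, while 15% serum supplies ample mitogens. Neither artefact is likely to reverse the comparison.

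The Marfan cultures should therefore show a higher percentage of senescence-associated β-galactosidase-positive cells, larger and flatter cells, and a lower percentage of Ki-67-positive nuclei than the donor cultures.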